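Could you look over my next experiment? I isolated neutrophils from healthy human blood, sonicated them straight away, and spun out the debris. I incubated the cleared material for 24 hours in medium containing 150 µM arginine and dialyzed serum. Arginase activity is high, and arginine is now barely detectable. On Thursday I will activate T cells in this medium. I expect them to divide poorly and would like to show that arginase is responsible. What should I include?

Go ahead with suppression as your prediction. A one-day preparation can boost proliferation when it comes from intact neutrophils, which release a stimulant long before their arginase depletes the medium. Yours were sonicated at once, and sonicates are not expected to give that boost, so you can skip a harvest series. Compare activated T cells in your preparation, untreated medium and arginine-free medium. Include a matching preparation made with 1 mM nor-NOHA from the start, plus an inhibitor-only control. Poor division that the inhibitor prevents supports arginase as the cause.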